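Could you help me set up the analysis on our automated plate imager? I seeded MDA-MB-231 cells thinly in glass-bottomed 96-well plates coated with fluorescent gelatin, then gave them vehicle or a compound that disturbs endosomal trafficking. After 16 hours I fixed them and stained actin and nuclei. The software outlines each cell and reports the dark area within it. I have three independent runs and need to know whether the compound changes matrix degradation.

A quick export could label an active compound inactive. Cells can release protease on vesicles, and the resulting degradation beyond their outlines may change far more than that beneath them. Whole-well totals would dilute such a change.

Have the software fill the actin outlines and assign every dark spot to inside or outside. Fix one threshold and size limit against blind manual counts, making sure tiny spots survive. Export these values for each run:

- Divide cells with underlying spots by all cells, and multiply by 100.
- Divide inside spots by degrading cells.
- Divide outside spots by cell-free area, which is field area minus mask area.

Compare wells with matched cell density, and estimate false spots from coated wells incubated without cells. If outside counts do not exceed that blank, the under-cell values suffice.

Crawling cells also leave holes behind, so film both treatments on the same gelatin every 10 minutes for 16 hours. If the group with more outside spots is no faster, extra travel is an unlikely cause. Confirm protease in conditioned medium and pelleted vesicles before crediting secretion.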